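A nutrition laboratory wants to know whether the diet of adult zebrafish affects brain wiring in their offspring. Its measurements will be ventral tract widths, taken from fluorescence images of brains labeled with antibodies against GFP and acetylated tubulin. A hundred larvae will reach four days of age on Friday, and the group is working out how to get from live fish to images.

Imaging ventral tracts requires removing overlying tissue. Manual removal costs roughly five minutes times the number of larvae, here eight hours, whereas an enzyme treats every larva simultaneously. Paraformaldehyde cross-links proteins, while trichloroacetic acid precipitates them, probably leaving connective tissue more digestible.

Therefore, fix anesthetized larvae for several hours in 2% trichloroacetic acid in phosphate-buffered saline (PBS) with 1% Triton X-100. Wash, rock in 1 mg/mL collagenase in PBS until bodies loosen (10–20 minutes), wash again and gently swirl the brains free. Both labels work, though some antigens and bright-field detail deteriorate. Evidence is qualitative, so verify tract continuity on spares.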